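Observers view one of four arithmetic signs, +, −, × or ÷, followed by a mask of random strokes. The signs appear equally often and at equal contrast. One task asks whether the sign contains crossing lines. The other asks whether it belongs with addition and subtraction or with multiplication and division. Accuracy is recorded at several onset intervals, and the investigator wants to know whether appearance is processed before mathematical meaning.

Assume observers answer correctly when they see a sign and otherwise guess. Let uncrossed signs be seen with probability a and crossed signs with probability b. If observers guess "uncrossed" on a proportion c of unseen trials, appearance accuracy is

P = [a + (1 − a)c + b + (1 − b)(1 − c)]/2.

Subtracting its value at c = 0.5 leaves (c − 0.5)(b − a)/2. Each meaning category contains one sign of each kind, so that task gains nothing. A visibility gap of 0.2 can thus create a five-point advantage without any processing difference.

Calibrating pooled accuracy does not constrain b − a, and observers control c. The experimenter must therefore make a equal b.

To do so, run present/absent trials, half blank, with a jittered mask and interleaved intervals. Compute each observer's d′ = z(hits) − z(false alarms) per sign and interval. Adjust individual contrasts until the mid-range values agree, retest, and use those contrasts in both tasks.

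This argument has little direct testing and does not equate the features each task needs. Check the match with a detection block during the experiment.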